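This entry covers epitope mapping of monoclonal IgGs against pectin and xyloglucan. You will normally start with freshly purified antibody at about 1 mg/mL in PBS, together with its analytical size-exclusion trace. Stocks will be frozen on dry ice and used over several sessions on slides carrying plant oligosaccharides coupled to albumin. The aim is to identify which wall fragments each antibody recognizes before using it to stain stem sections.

IgG frozen in plain PBS can show false, selective-looking array signals that increase with each thaw, despite normal size-exclusion results.

1. Reserve unfrozen antibody as your reference.
2. Before freezing, add one volume of 1 M trehalose to four of antibody to reduce artifacts. Correct for dilution.
3. Store single-use aliquots at −80 °C to avoid repeated cycles.
4. Array unfrozen, plain-frozen and trehalose-frozen portions to reveal vulnerable spots, including dinitrophenylated albumin as an indicator.
5. Exclude freezing-induced signals from epitope assignments. If they persist with trehalose, map with unfrozen antibody.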